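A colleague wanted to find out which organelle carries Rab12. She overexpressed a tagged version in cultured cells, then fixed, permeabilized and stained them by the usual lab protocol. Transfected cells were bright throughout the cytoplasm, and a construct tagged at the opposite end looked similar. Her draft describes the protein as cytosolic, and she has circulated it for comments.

Images like these form when fixative crosslinks every copy of a protein where it lies, whether free or on a membrane. Overexpression supplies enough free Rab12 to bury the Golgi signal. Both constructs share that excess, so their agreement does not establish an absence from membranes.

She should repeat the experiment with permeabilization ahead of fixation. Dilute digitonin suits this purpose because it opens the cholesterol-rich cell surface while mostly sparing organelles. Her buffer should be ice-cold and contain 110 mM potassium acetate, 2 mM magnesium acetate and 20 mM HEPES at pH 7.2. After rinsing live cells twice, she should give them 5 minutes on ice in buffer with 40 µg/mL digitonin. Next come one rinse, 5 minutes in 5× buffer and a final rinse. She can then fix and costain for TGN46.

Not every lab finds this effective, so she should run unextracted and untransfected controls and confirm that the Golgi stays intact. If all signal vanishes, she should replace the 5× soak with 1×, since salt can strip loosely bound protein.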